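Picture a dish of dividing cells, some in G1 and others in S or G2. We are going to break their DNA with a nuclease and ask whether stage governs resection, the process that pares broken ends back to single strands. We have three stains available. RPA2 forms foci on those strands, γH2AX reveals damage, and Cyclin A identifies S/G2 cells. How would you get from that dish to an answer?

Which cells show resection can change while you wait. Transfect U2OS or RPE-1 cells with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA, and for 2 hours resection belongs largely to S/G2. By about 4 hours it is turning up in G1 too, especially in RPE-1. Fix only at 6 hours and you have missed the restricted period, so the stages may look much the same.

Your first job, then, is to get an early sample. With that mRNA in those two lines, take 2 hours alongside your usual late time, from one transfection. We can't assume the same clock for another line, locus, nuclease or delivery method. There, you start with 0, 1, 2, 4 and 6 hours, and pick the earliest time when both cell cycle groups are damaged and at least one has RPA above background.

Next, apply all three stains and look where the breaks are. For ribosomal DNA, that means in and around nucleoli. Count RPA foci per damaged cell, keeping Cyclin A-positive and Cyclin A-negative cells apart. A catalytically dead nuclease gives you the background for each.

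Now read the pattern. Does one group lack damage, or do both lack RPA? Improve delivery or wait slightly longer. Are both equally positive at 2 hours? Try 1 hour before saying that stage is irrelevant.

You also want evidence that you are counting resection. After I-PpoI cutting, removing the resection factor CtIP strongly lowers RPA foci, and blocking the nuclease MRE11 with Mirin strongly lowers foci of RPA2 phosphorylated at Ser4/Ser8. Put late G1 foci through those tests too, as their response is still uncertain.

Finally, set early beside late. If the gap between groups persists, your late sample will serve. If it narrows, answer the question from the early sample and give the late G1 signal its own place in your report.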